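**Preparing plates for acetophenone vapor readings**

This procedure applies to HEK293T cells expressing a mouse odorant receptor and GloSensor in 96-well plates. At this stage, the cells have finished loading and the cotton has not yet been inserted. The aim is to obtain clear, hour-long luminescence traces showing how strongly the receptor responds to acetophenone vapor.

1. Leave 50 µL of medium per well. Removing more shortens the diffusion path but weakens the response. At 20 µL, expect roughly one third of the peak.
2. Match that volume everywhere, including unstimulated controls, because unequal filling mimics receptor differences.
3. Keep the cotton above the liquid so that only vapor reaches the cells.
4. Check new setups in 10 µL steps, since evidence is limited and larger volumes may work better. Subtract equally filled unstimulated controls, and compare peaks across at least three independent runs.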